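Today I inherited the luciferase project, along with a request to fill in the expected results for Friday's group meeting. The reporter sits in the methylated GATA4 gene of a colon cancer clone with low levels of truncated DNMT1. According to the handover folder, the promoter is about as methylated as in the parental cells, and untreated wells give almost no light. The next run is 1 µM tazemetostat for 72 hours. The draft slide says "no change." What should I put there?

DNMT1 both maintains methylation and helps recruit histone-modifying repressors, and the bisulfite data only vouch for the first job. Our scarce, truncated protein may be failing at the second, so I can't assume that silencing is intact.

I'll write "clear induction, perhaps tenfold or more, with methylation unchanged." The draft's prediction better suits parental cells. Since the mechanism is unproven and the evidence comes from one allele, I'll treat both lines, divide each signal by its own vehicle control, and bisulfite-sequence the promoter. Bright wells alone won't tell me that anything was demethylated.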